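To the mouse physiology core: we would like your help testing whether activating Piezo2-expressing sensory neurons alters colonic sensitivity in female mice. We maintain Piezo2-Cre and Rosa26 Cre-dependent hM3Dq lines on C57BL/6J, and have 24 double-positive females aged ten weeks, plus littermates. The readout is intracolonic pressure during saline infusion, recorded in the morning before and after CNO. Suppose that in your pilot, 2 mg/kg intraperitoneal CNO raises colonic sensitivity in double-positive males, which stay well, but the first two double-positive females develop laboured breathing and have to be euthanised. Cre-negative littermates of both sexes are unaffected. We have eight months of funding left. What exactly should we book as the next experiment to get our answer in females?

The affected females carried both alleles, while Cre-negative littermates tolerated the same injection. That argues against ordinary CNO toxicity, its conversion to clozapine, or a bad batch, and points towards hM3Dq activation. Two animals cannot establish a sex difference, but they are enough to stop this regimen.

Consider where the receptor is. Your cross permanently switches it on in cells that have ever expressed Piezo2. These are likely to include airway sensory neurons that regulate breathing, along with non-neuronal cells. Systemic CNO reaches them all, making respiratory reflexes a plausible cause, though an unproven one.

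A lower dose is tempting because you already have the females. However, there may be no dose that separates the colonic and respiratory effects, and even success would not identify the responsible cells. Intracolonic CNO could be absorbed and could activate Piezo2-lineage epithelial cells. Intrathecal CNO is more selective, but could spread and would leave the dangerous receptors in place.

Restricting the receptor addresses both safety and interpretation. But what would keep a virus out of the neurons that affect breathing? Cre cannot do it, because airway afferents express Piezo2 too. A vector placed in spinal fluid can spread to thoracic and cervical ganglia and recreate the hazard. Selection must therefore come from the organ that a neuron supplies. A retrograde vector taken up by endings in the colon offers that, and a neuronal promoter should exclude the epithelium.

This needs animals without the Rosa26 allele, since the existing double-positives would keep their widespread receptors. Your Cre line can provide them, and eight months covers breeding and expression.

Book injection of a retrograde, Cre-dependent, synapsin-driven hM3Dq-mCherry AAV at four sites in the distal colon wall of Piezo2-Cre-only females, with males alongside as positive controls. Allow two months, then measure pressure before and after 2 mg/kg CNO. Confirm in a few animals that labelling is confined to the expected thoracolumbar and lumbosacral ganglia, and watch breathing closely in the first females dosed. I am fairly confident this will be tolerated. Whether females respond remains open, and a null result beside responding males could be real biology.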